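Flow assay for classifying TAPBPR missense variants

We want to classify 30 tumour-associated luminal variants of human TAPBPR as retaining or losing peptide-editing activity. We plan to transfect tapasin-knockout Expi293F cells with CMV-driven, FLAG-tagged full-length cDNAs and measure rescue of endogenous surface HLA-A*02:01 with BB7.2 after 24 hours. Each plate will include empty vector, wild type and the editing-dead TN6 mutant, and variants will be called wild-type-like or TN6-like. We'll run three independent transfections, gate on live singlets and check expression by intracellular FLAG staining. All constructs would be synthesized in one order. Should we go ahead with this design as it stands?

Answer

Your calls depend on surface A2 rising because TAPBPR edits peptides, so it is worth tracing what else could move that signal. Endogenous TAPBPR is still present, but it contributes equally to the empty-vector baseline. BB7.2 recognises folded A2 with little regard to peptide sequence, which suits measuring abundance, although it says little about which peptides were loaded. Twenty-four hours is short, but should allow newly assembled molecules to reach the surface. None of those would stop me.

The harder issue is that TAPBPR is also a chaperone. Driven from CMV in a cell lacking tapasin, it may stabilise nascent A2 long enough for it to pick up peptide unaided, something this allele does comparatively well. A variant with poor editing could then rescue normally, and high expression could compensate for weakened binding. Excess functional TAPBPR can also hold class I inside the cell, so more activity need not mean more surface staining. FLAG tells you how much protein is present, but cannot separate these effects.

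Does TN6 protect you? Only partly. Its substitutions impair the interaction with class I, so failure to rescue would not distinguish lost editing from lost chaperoning. And if residual binding is enough at these expression levels, TN6 could overlap with wild type, leaving you without two classes at all. Nothing you describe establishes that separation, and controls on the screening plates would reveal its absence only after you had paid for thirty constructs.

I would hold the order and run a pilot with empty vector, wild type and TN6 across a plasmid titration. Compare BB7.2 rescue at matched FLAG levels with loading of a fluorescent A2-binding peptide by surface-targeted versions of the same proteins, which measures exchange much more directly. Then synthesise the panel in the format that demonstrably reports exchange. Rescue may turn out to track it, but I think the risk of calling defective editors wild-type-like is substantial enough to settle first.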